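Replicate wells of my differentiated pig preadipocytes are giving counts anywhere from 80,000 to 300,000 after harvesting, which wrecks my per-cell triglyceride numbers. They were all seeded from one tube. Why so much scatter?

My best bet is that the harvest is creating the scatter. Lipid-filled cells may pellet or float depending on the culture, so a variable share can leave with the supernatant, and others burst during pipetting. The survivors clump and settle or rise in the tube, making each counting aliquot different.

I'd stop counting and normalize to DNA. Rinse gently, lyse directly in the well, sonicate, and measure triglyceride and DNA (PicoGreen or Hoechst) from the same lysate. Mix just before sampling, don't spin off the fat, and dilute detergent to suit the DNA assay, with standards in matching buffer. Counting Hoechst-stained nuclei before lysis also works.

The next possibility is that wells really differ because cell sheets peel during feeding or edge wells evaporate. Gentle partial medium changes, collagen coating and PBS in the outer wells help. An automated counter may also be scoring free lipid droplets as cells, which a nuclear stain fixes.

To tell these apart, image stained nuclei in four to six intact wells, then harvest and count each twice as usual. If you spin, check the surface, supernatant and pellet for nucleated, lipid-filled cells before discarding anything. Even nuclear counts with scattered harvest counts implicate recovery, disagreement between repeat counts implicates sampling, and uneven nuclear counts point to culture or seeding. If it's seeding, remix the tube every few wells.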